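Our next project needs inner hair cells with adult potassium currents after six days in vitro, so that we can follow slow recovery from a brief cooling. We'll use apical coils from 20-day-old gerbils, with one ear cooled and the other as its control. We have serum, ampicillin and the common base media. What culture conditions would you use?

You need the control to stay unchanged for days outside the body. But a cell whose adult character depends on constant stimulation can lose it when the stimulation ends. Common media contain millimolar calcium, which closes most of the transducer channels that keep these cells slightly depolarised. Both ears would regress, and any recovery could be hidden.

The cells will be recordable, but ordinarily fast BK current has vanished by about day 5, and the immature inward rectifier climbs to some 100 pA by day 8. I would use serum-supplemented DMEM/F12 with HEPES and ampicillin at 37 °C, adding roughly 2.2 mM HEDTA from the start. Confirm that free calcium is near 40 µM. This boosts resting transducer current and helps BK persist. Compare your six-day control ears with acute tissue to see how much you have kept.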